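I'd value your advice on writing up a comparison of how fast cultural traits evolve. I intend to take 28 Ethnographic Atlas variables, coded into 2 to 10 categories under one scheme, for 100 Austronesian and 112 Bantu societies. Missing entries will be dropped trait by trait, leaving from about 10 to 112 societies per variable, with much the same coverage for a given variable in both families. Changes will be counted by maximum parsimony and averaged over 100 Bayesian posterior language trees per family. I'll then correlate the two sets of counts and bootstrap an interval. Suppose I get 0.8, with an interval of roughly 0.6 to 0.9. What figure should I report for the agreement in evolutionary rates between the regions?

I first need to ask what limits a parsimony count. It cannot be lower than the number of observed categories minus one, or higher than the number of societies outside the commonest category. A binary trait recorded for 10 societies can therefore show at most five changes, however fast it evolves, whereas a ten-category trait recorded for 100 must show at least nine if all categories occur, and could show 60 or more. Fast traits saturate, so their counts increasingly reflect coverage and category frequencies.

Is that enough to matter? Suppose, roughly, that every trait shows 0.3 changes per recorded society. Counts would run from about 3 to 34 in both families, because coverage is shared. If coverage gives a standard deviation of about eight changes and independent noise gives about four, the correlation is 64/(64 + 16), or 0.8, with no agreement in rates at all. The effect would be smaller if only a few variables were sparse, but shared category numbers push the same way. Real rate differences of perhaps severalfold are competing with an elevenfold range in coverage and a fivefold range in categories. Averaging over trees and bootstrapping both preserve this bias.

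I would therefore simulate traits at a common rate on these trees, keeping each variable's categories and missing entries, to see what correlation the design alone produces. I would then calculate a partial correlation controlling for coverage and category number, and check it against rates per unit branch length from Markov models, flagging sparse or saturated traits. Dividing by sample size alone would leave the category effect.

I would report 0.8 (0.6 to 0.9) only as the correlation between raw change counts. For agreement in rates, report the adjusted estimate with its own interval. I expect it to be lower and less precise, and it may well remain positive, but its value cannot be recovered from 0.8 without that reanalysis.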